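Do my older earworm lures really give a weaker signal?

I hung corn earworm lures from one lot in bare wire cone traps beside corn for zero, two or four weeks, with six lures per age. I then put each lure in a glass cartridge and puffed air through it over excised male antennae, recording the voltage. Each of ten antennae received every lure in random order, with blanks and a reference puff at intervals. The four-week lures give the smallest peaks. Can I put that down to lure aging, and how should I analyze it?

Peaks like these arise when odor molecules activate receptor neurons in the antenna and the electrodes pick up their summed response. Within the working range, more pheromone generally produces a larger deflection.

Bare wire cones can be a concern when the measurement is the number of moths caught. Flying males apparently use brightness against foliage to help locate a trap, so a dull cone can catch poorly even with a good lure. But you recorded from excised antennae, which cannot see a trap. Your cones merely held the lures outdoors, and the ordinary analysis applies.

1. Measure each peak from the baseline just before the puff.
2. Subtract the response to the nearest blank, which accounts for the puff of air itself. Do this for the reference puffs too.
3. Estimate the reference response at the time of each test by interpolating between the references before and after it. This allows for the antenna's gradual decline.
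4. Calculate the relative response as 100 × corrected test peak ÷ corrected reference peak. Flag recordings in which the reference has faded to near the blank, because those ratios are unreliable.
5. Plot the mean for each lure against its age.
6. Fit a model with age as a fixed effect and with lure and antenna as random effects. You have six independent lures per age, however many puffs you delivered.
7. Report each age's difference from the fresh lures, with a confidence interval.

If the four-week responses are clearly lower, and storage and cartridge handling were the same for all ages, your reading is right: the aged lures deliver a weaker stimulus. Describe the result as a fall in antennal response, since a given percentage drop in voltage need not mean the same drop in release rate or field catch.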